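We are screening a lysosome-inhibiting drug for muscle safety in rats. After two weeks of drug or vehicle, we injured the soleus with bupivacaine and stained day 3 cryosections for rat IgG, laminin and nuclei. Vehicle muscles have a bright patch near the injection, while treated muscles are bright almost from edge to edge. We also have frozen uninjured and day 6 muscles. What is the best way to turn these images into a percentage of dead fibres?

**Best answer:** Sort the bright fibres by appearance first. IgG enters through a permeable membrane, and a fibre may survive that. If your drug weakens membranes, counting by brightness could add tens of percentage points of false death to that group alone.

Take the IgG threshold and normal fibre size from each group's uninjured muscles, then score whole sections blind, with adjacent H&E and embryonic myosin stains. Call a positive fibre leaky if it has normal size and shape, peripheral nuclei and no surrounding infiltrate. Call it necrotic if infiltrating cells surround or invade it, typically with a shrunken or irregular outline. List regenerating and ambiguous fibres separately. For each rat, report 100 × class count / all fibres, plus lesion area and necrotic density within the lesion.

Then cut the matching region at day 6. Full-sized, IgG-negative fibres with peripheral nuclei and sarcolemmal dystrophin support survival. Small, centrally nucleated fibres expressing embryonic myosin indicate replacement. This check matters because the evidence for survival comes from one autophagy-deficient mouse line and may not extend to your rats.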